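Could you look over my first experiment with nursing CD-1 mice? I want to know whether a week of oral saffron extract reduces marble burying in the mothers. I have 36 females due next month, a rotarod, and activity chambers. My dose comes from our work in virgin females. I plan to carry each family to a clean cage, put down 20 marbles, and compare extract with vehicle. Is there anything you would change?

The most important change is to test each mother without her litter. Lactating C57BL/6J mice bury only about one marble in 20 when pups are present, and a clean cage does not restore the behavior. If your mice act similarly, even an effective extract will have nothing to reduce. The evidence is narrow and may not extend to CD-1 mice, so check it first.

1. Choose one test day, such as postpartum day 10, and standardize litters to six pups.
2. Put the mother alone on 5 cm of sawdust. Keep her pups warm in a different room so their ultrasonic calls cannot reach her.
3. Wait 30 minutes, lay out 20 marbles, and after 20 minutes count those at least two-thirds covered. Give everyone the same separation time.
4. Pilot this in untreated mothers, alongside others that keep their pups. The gap between the means is roughly the room your extract has to work in.
5. Plan on 16 × (SD / expected difference)² mothers per group for 80% power. You may need a second breeding round.
6. Find your dose in separated, lactating animals. Repeated low-dose citalopram can suppress burying in dams without affecting virgins, so you cannot assume your virgin dose transfers.
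7. Check sedation with the rotarod and chambers, comparing treated mothers with vehicle mothers, because dams normally move less than virgins.
8. If you want to claim that motherhood changes the response, add virgin extract and vehicle groups and test the state-by-treatment interaction.

Before interpreting the result, confirm that vehicle mothers bury well above zero to two marbles. Describe the outcome as burying during pup separation, which may differ from everyday anxiety. If families must stay together and your pilot shows almost no burying, pick another primary outcome.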